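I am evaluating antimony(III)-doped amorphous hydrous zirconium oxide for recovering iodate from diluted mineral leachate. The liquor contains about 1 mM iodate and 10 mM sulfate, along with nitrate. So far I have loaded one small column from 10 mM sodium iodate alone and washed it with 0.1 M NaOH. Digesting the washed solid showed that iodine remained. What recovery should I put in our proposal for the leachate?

Start by loading an unused column with the leachate, keeping its iodate, sulfate and pH unchanged. Nitrate alone competes too weakly to make a useful substitute. Your digest describes what concentrated pure iodate leaves behind, and neither that fraction nor that amount per gram transfers to this liquor. Expect several times less uptake, with nearly all of it recoverable. Sulfate may keep iodate off the irreversible sites, although dilution could also contribute.

Collect fractions until the effluent steadies at the feed level. The amount bound is Σ(C₀ − C)ΔV, where C₀ and C are the feed and effluent concentrations and ΔV is the fraction volume. Count any overshoot as negative. Give the bed a quick rinse, strip to exhaustion with 0.1 M NaOH, and report released over bound. Digest the solid if the balance falls short. Measure iodide too, because antimony(III) reduces a little iodate, which matters more at low uptake.

Between runs, rinse and apply 0.1 M HCl until the effluent reaches the inlet pH. Quote several cycles in the proposal, showing the possibly lower first recovery on its own.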